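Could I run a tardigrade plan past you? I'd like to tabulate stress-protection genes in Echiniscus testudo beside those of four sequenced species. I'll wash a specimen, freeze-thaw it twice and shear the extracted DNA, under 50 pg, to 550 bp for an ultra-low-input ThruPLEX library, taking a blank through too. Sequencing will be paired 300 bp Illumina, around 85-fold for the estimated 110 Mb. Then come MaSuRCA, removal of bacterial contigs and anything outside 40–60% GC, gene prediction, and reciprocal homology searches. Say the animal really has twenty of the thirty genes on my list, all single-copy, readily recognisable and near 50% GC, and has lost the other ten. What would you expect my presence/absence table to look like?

The number that catches my eye is the 50 pg, because a library made from too few molecules leaves holes that deeper sequencing can't fill, and a hole can look like a lost gene. So how many genomes is that? A 110 Mb genome weighs roughly 0.12 pg, which makes 50 pg about 400 haploid copies. Even if you have half that and only a tenth becomes sequenceable library, you have roughly 20 independent molecules over an average position. Your 85-fold will include plenty of PCR duplicates, but very little ordinary single-copy sequence should go unsampled.

The assembly will probably be fragmented, since 550 bp inserts can't bridge long repeats. That matters much less for asking whether a gene exists, because a recognisable gene can still be found when it runs off the end of a contig. Your targets are also near 50% GC, where amplification behaves well, and contigs carrying them should sit inside your 40–60% window. I don't see the low input changing the result.

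I'd expect the E. testudo column to show the twenty genes as present and the ten lost ones as absent. An occasional gene may appear as a partial or split model, and at worst you might miss one, but the table should give you essentially the true pattern to set beside the other four species.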